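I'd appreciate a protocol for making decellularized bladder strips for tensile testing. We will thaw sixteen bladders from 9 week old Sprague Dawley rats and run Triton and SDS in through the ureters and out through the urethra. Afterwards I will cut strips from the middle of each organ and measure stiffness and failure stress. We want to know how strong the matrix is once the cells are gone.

A quick run of that plan could pass off the strength of depleted tissue as the strength of bladder matrix. With only the urethra as an outlet, the organ fills with detergent. Per wet weight, expect a third to a half less collagen than with an open apex, much less glycosaminoglycan, and two to three times the DNA. Filled walls also look thinner in sections. That could be stretching or loss, but either matters when you divide force by cross-sectional area.

Snip off the apex beforehand, which keeps collagen near its native level. With the pump at 3 ml/min, feed both ureters 1% Triton X-100 for 6 hours, followed by an hour of deionized water and 2 hours of 1% SDS. Wash well, and cut the strips in a consistent orientation.

Start with a few opened and filled organs, checking DAPI staining, thickness, and DNA and collagen per dry weight. Preserved composition doesn't guarantee preserved mechanics, so pull native strips as well. Since your strips don't need the apex, take it off before perfusion.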